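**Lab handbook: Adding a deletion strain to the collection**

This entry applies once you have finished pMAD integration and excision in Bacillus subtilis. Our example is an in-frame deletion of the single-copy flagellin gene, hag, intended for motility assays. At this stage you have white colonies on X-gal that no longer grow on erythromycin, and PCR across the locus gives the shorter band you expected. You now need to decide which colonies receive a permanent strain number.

A strain receives its number only after hag has been shown to be absent from the whole genome. Clones can pick up a copy of the target at another site during construction and still give every result above.

1. **Purify several independent candidates and mark their stocks as provisional.** Spares save you from starting over if one fails.
2. **Amplify the locus with primers outside both homology arms, and sequence the junction.** This establishes the intended edit at the native site, although it examines no other site.
3. **Test for the pMAD backbone by PCR.** Color and drug sensitivity report only on the vector's markers.
4. **Run a PCR with both primers wholly within the removed part of hag.** This is the deciding step, because it detects that segment wherever it lies. Avoid the arms, retained codons and sequence shared with paralogs, which remain in a true knockout.
5. **Include three controls.** Parental DNA must give the internal band, showing that the primers work. Water must give nothing, showing that the reagents are clean. An unrelated locus such as gyrA must amplify from the same candidate DNA, showing that an empty lane is meaningful.
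6. **Restreak any candidate with an internal band and retest fresh DNA.** A mixed culture or contamination can also produce the band. Discard the clone if it remains positive.
7. **Register clones with a correct junction, no backbone, no internal band and valid controls.** Start motility assays only now, since an expressed stray copy could mask the defect.

We do not know how often displaced copies arise or whether they are expressed, as the evidence is slight. We require the test because it is cheap. Record the amplicon coordinates, because the result excludes only that segment.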